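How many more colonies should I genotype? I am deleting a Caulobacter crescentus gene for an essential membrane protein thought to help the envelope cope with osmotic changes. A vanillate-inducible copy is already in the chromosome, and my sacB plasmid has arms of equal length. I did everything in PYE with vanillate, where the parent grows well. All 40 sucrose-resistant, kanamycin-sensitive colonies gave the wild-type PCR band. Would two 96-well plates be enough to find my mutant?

Most people would run those plates, but I would change the medium first. With no hits in 40 independent colonies, the 95% upper bound on your deletion frequency is about 7%, far below the half that equal arms predict. It could be nearly zero.

PYE has low osmolarity, which may harm envelope mutants during transformation and selection. Depletion strains for the glucan synthase OpgH should be built in M2G minimal medium with inducer, although they grow normally in PYE with inducer once made. Your parent's good growth therefore does not clear PYE.

Restart at 30°C in M2G and PYE side by side, each with 0.5 mM vanillate. Keep the M2G cells in that medium for recovery, integrant selection, outgrowth, sucrose counterselection and patching, since any of these could be the sensitive step. Give those plates three to five days. Then test about 24 candidates per medium with primers outside the arms, and confirm that any hits need vanillate.

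The osmotic explanation is unproven, and your gene may behave differently from opgH. The parallel build is a cheap way to see whether the medium matters.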